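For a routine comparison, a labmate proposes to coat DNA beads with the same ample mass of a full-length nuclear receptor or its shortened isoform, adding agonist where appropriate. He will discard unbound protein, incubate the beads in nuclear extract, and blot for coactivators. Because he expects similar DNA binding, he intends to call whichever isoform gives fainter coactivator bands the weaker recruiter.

A coactivator band is the end product of receptor binding, incubation in extract and washing, during which much of the receptor can leave the beads. Its strength need not follow the amount loaded. With the androgen receptor variant ARv7 on naked DNA in HeLa extract, roughly quadrupling the best input reduces coactivator recovery, although free receptor has been discarded. The agonist-bound full-length form tolerates more, despite similar DNA binding. The mechanism is unknown, but the effect is reason enough to check his pair before interpreting faint bands.

He should put each isoform through every stage at one quarter, one and four times his proposed mass, alongside receptor-free beads, and probe for an established coactivator and remaining receptor. Recovery that is still climbing toward either extreme calls for more points, and a decline should be reproduced with another preparation.

Individually chosen inputs make a workable comparison, without any demonstrated gain in accuracy over matched ones. I recommend revising the plan to use each isoform's peak, or the start of its plateau, and reporting recovery both absolutely and per retained receptor after background subtraction.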